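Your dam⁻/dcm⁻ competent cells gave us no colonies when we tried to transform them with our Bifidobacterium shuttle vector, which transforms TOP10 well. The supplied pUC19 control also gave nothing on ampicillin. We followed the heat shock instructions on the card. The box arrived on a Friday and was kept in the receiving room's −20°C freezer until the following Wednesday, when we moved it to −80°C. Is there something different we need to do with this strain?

The cells almost certainly lost competence during their five days at −20°C, and moving them to −80°C cannot restore it. The failed pUC19 control points to the cells, while your TOP10 result shows that the vector is fine. The strain needs no special heat shock, but you will need a fresh box, stored at −80°C on arrival.

These strains are much less efficient than TOP10 even when fresh, so for the next attempt:

- Thaw on ice and add 10 to 100 ng of intact miniprep DNA, in no more than 5 µl per 50 µl of cells.
- Follow the card's heat shock, recover in SOC for a full hour at 37°C, and plate both a tenth and the concentrated remainder.
- Run pUC19 alongside, and allow up to 24 hours for colonies.
- Check the strain's own resistances against your marker, as many dam⁻/dcm⁻ strains are chloramphenicol resistant.

If pUC19 fails with fresh cells too, check the plates using TOP10 carrying pUC19, and send us the lot number.

In the meantime, the old cells are probably still alive. You can streak some on plain LB and make a calcium chloride or electrocompetent batch, which is ample for intact plasmid. Prepare DNA from fresh transformants and keep your master stock in TOP10, because dam mutants accumulate mutations faster.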